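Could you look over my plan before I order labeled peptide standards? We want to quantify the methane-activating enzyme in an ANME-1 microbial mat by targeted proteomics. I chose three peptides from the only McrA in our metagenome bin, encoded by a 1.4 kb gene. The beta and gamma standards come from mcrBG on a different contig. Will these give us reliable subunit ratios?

Hold the order, because your peptides may represent a truncated second copy while the 1.7 kb operon gene went unannotated. Search the raw DNA from mcrG to its contig end against full-length ANME-1 McrA in six frames, and look for XerC/XerD-type integrases flanking the short gene. A terminal fragment plus those neighbors suggests two loci. Too little searchable DNA leaves it undecided. This pattern rests on metagenome assemblies alone, so confirm and complete the operon copy by PCR and sequencing. Then choose peptides knowing which are shared and which distinguish the copies.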